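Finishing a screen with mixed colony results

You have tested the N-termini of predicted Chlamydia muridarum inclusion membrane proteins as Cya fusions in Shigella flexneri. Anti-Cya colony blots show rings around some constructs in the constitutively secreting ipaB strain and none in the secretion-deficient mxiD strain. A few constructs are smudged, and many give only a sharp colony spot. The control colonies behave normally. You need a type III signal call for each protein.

The plate settles only the constructs with an ipaB-specific halo. A sharp spot demonstrates expression but cannot rule out secretion, however good the controls are. In a list rich in real substrates, most such constructs may prove positive. Other lists may yield fewer, and only retesting will tell.

1. Take every construct without a clear ipaB-specific halo into liquid culture, including those that look completely negative. Use both strains, and include known secreted and non-secreted fusions.
2. Centrifuge during exponential growth and keep both fractions.
3. Concentrate each supernatant about 25-fold relative to its pellet. Record how much original culture each lane represents.
4. Immunoblot for Cya without saturating the bands.
5. Reprobe for every construct. Check that cAMP receptor protein stays in the pellet, to exclude lysis, and that IpaD reaches the ipaB supernatant, to confirm active secretion.
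6. Compute (S/c)/(S/c + P). S is supernatant intensity, P is pellet intensity, and c is the supernatant lane's culture volume divided by the pellet lane's. Do not skip this correction: when c is 25, equally dark bands mean only about 4% secretion. Compare with your reference fusions, as no cutoff has been validated.
7. Enter "signal" for a clear share exported by ipaB but not mxiD. Enter "no signal" for an expressed fusion that is absent from the supernatant or leaves just a trace despite very high expression. Enter "unresolved" if expression or a control fails, or if mxiD releases the fusion. State which assay supports each entry.
8. For persistent negatives, review the annotated start codon and compare orthologs. The wrong segment may have been cloned, or the fusion may display its signal poorly. Prediction software cannot settle these cases.

Estimate your false-positive rate with fusions from cytosolic C. muridarum proteins. Positives show recognition by Shigella, so delivery into host cells requires separate evidence.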